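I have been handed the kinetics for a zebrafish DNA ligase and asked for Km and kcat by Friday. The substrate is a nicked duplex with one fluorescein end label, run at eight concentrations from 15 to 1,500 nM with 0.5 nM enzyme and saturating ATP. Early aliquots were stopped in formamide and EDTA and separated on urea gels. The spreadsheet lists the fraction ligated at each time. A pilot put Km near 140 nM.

I will fit the whole concentration range, because the top points pin down Vmax. I would consider stopping near 225 nM if these rates came from a molecular beacon, whose fluorescence can lag at a few hundred nanomolar and make the enzyme look slower. Here, product was measured directly as gel bands, so that limit does not apply. I will multiply each fraction ligated by its substrate concentration, take initial slopes against time, and fit v = Vmax[S]/(Km + [S]). Dividing Vmax by 0.5 nM gives me kcat.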